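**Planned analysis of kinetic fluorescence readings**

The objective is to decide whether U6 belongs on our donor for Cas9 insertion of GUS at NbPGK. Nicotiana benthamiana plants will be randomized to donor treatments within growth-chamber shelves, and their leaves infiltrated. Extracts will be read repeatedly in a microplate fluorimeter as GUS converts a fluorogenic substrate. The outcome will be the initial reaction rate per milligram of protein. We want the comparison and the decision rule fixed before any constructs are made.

**Treatments.** Every shelf will hold three donor groups in an identical Cas9 and guide vector: no promoter, U6 forward at the left end, and U6 reversed at the right end. Both placements are required because, in infiltrated leaves at this locus, the right one increases reporter output about fourfold and the left one has no detectable effect. A left-only comparison would wrongly reject U6, regardless of how precisely rates were measured.

**Sampling.** Three leaves per plant will be pooled two days after infiltration. Wells from one extract will be averaged, and the whole experiment will be performed independently three times.

**Contrasts.** We will model log rate by donor, with experiment and shelf as blocks. We will report left versus promoterless, right versus promoterless, and right versus left as fold changes with confidence intervals. The two U6 groups will stay separate, since merging them would dilute the gain and conceal which design provides it.

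**Decision.** A null result on the left will not trigger removal or replacement of U6. We will advance the placement with the larger gain over the promoterless donor, which we expect to be the right end.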